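An assay established where responses come easily can return a false blank elsewhere. The antibody MEM154, for instance, brightly stains donor immune cells bearing one receptor variant. Engineered cells with that variant may stain so faintly that they are assigned the other, probably because they display far fewer receptors. A shortfall in amount gets read as a difference in kind.

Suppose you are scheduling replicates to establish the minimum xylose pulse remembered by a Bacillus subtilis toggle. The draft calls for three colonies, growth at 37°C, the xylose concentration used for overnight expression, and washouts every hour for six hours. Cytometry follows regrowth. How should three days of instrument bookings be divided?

All these replicates share an input level inherited from an easier assay. If it is below threshold for the harder one, they will agree on the same misleading negative. Overnight cultures resemble the donor cells, and briefly pulsed cultures the faint ones, so three days might only confirm an inflated minimum. The likeness is one of logic: the receptor is settled by sequencing, whereas switching must be tested directly.

Minimum duration can depend on concentration. Fivefold more inducer can take an E. coli toggle from hours to about 30 minutes, probably through faster repressor inactivation. Check for this in Bacillus before replicating.

1. On day one, cross 1, 2.5, 5 and 10 times the usual xylose with 15, 30 and 60 minutes and a duration known to work. Monitor growth.
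2. Wash twice and regrow for several doublings. A control without the feedback repressor should finish off.
3. On day two, refine around the shortest successful pulses.
4. On day three, replicate those conditions, reporting dose, duration, switched fraction and time since washout together.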